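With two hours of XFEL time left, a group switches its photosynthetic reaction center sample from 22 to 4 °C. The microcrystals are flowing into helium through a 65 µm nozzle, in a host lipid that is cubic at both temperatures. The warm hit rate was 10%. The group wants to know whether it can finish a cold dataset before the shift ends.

**1. Why not plan on 10%?**

Cooling can stiffen and widen the stream, and lumps replace regular break-off under the pulses. The beam crosses more crystals, possibly doubling hits.

**2. What should they measure?**

They should average dozens of beam-on diameters at each temperature. The cold-to-warm ratio r predicts a hit fraction near 1 − 0.9^r.

**3. What decides whether they finish?**

Indexed frames per minute decide it, and these should rise even as multiple-crystal shots lower the indexed share. Because the forecast rests on little evidence, they should confirm it during the first cold minutes.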